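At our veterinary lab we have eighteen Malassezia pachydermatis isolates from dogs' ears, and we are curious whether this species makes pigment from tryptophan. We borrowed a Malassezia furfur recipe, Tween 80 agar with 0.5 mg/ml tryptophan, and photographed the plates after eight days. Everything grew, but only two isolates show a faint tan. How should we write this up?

Hold off on calling the rest negative. That agar can conceal production even in M. furfur, whose colour depends on strain, carbon and inorganic sulfur besides nitrogen.

Repeat at 30 °C on peptone-free mDixon, using 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Then give uncoloured isolates around ten days on a glucose, salts and lipid base with 0.5 g/l MgSO4. These conditions may not transfer to your species, so include a known pigmenting M. furfur and check growth. Report results for each medium, and use LC-MS before claiming that indoles are absent.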